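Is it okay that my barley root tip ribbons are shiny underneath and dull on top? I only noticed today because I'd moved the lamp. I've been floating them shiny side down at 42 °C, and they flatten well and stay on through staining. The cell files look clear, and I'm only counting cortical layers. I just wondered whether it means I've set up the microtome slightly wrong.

Yes, that's completely normal, and it doesn't mean anything is wrong with your microtome. The underside of a paraffin ribbon is smoothed as it passes over the blade, while the top gets tiny compression wrinkles that scatter light. Moving the lamp just made the difference visible.

Shiny side down is the right way to float them, as it puts the smoother face against the glass and keeps every section the same way round. With ribbons that flatten at 42 °C, stay on and show clear cell files, you can carry on counting cortical layers exactly as you are.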